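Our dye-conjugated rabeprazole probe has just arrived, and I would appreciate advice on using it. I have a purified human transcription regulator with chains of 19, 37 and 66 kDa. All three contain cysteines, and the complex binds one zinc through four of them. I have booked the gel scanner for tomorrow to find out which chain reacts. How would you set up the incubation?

Add N-ethylmaleimide before the probe, leave it in, and label briefly. Treat the complex with 20 mM fresh reagent for 10 minutes at room temperature and pH 7.5, without reductants or chelators. Then give it 1 µM probe for 2.5 minutes and go directly into non-reducing loading buffer.

The probe's disulfide bond is vulnerable to free thiols, which can erase the true signal or transfer it to another chain before any final quench. Early capping suppresses this, while the zinc-bound cysteines mostly survive to react. Experience with this is limited, so run an uncapped sample alongside.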